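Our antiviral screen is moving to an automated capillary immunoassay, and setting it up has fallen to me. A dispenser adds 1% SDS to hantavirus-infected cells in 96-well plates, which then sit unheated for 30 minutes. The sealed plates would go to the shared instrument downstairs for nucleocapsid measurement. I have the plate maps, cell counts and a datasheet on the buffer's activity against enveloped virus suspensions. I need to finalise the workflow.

I must assume these plates are still infectious. Hantavirus in cells can withstand unheated SDS, whatever its strength or performance on suspensions. I will try gentler 0.5% NP-40 for 30 minutes, though evidence for it is sparse.

Using my fullest infected wells and the dispenser's lowest volume, I will remove the detergent, culture the lysates on fresh cells for at least 7–9 days and assay the supernatants for immunostained plaques. Saline-treated infected cells and spiked, processed uninfected lysate must both yield virus. Nothing goes downstairs without uniformly negative treated replicates and biosafety clearance.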